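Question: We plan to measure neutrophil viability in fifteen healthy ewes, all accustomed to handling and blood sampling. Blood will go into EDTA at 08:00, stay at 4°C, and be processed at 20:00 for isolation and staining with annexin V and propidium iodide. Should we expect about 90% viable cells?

Best answer: Most people would query handling stress, but habituated ewes make that a minor concern. What catches my eye is a long hold with nothing to halt change. Such preparations can drift from their starting state even when chilled. Refrigerated peptide–RNA particles, for example, can grow less damaging to cells, probably as free peptide is redistributed.

Your tubes hold short-lived cells capable of apoptosis, so I suspect that you will get well below 90% and underestimate viability in the ewes.

Cattle blood gives about 90% for three hours, but a third or more of its neutrophils are apoptotic by twelve, with either EDTA or acid citrate dextrose. I can't promise the same rate in sheep. Arrange delivery so that isolation begins within three hours, and first compare paired tubes at zero, three and twelve hours. Accept an evening start only if individual preparations match their fresh partners.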